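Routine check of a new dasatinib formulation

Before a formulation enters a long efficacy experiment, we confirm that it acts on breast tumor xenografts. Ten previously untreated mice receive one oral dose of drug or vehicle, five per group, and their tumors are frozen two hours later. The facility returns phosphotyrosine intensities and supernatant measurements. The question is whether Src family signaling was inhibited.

1. Read the dosing record first. After weeks of dasatinib, phosphorylation can remain low for one to three weeks, so a decrease need not reflect current plasma exposure. These mice had their only dose two hours before harvest. There is no earlier course to leave a footprint, and the ordinary acute interpretation applies.
2. Adjust each channel by its supernatant median, because an effective inhibitor may lower much of the enriched signal.
3. Take log2(treated / mean vehicle) for each site and compare the groups with Benjamini–Hochberg correction, since many sites are tested at once.
4. Inspect Src family activation sites together with substrates such as tensin and CDCP1. A coordinated fall is more convincing than one changed peptide, and lower ephrin receptor phosphorylation adds support.
5. Accept that pattern as evidence that the formulation delivered active drug. If it is missing, review preparation, dosing and time to freezing, since poor exposure or ischemia can spoil the comparison.
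6. Report inhibition at two hours. Whether it slows growth is a matter for the efficacy experiment.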